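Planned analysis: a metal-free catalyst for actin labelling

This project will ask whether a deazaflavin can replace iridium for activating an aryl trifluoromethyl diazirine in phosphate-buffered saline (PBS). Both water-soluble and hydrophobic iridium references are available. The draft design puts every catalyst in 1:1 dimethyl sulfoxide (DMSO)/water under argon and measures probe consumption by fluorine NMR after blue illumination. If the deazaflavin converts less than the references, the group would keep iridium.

**Primary comparison.** We will amend the draft to compare the deazaflavin with water-soluble iridium in PBS. For one deazaflavin, half DMSO stretches diazirine conversion from about 5 minutes in PBS to beyond 15. A similar effect on our compound, which cannot be presumed from its family alone, would bias the decision against replacement.

**Samples.** Each will contain 1 mL of PBS at pH 7.4 plus 10 µL each of 10 mM probe and 1 mM catalyst in DMSO. This 2% carryover permits full conversion by the deazaflavin described above. Sealed samples will receive 10 minutes of argon sparging, then 1, 2, 5 or 15 minutes under a 30 W, 450 nm LED.

**Calculation.** Probe integrals will be normalised to an internal standard and expressed relative to dark controls. Activity will be compared before conversion is complete. Results for hydrophobic iridium in DMSO/water will be tabulated separately and excluded from the ranking.

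**Decision rule.** Because conversion does not measure attachment to protein, we will adopt the deazaflavin if it both consumes the probe and labels actin adequately in PBS.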